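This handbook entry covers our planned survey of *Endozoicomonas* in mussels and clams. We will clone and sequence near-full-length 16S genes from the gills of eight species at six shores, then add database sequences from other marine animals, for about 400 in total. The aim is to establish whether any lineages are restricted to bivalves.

Base every specificity claim on agreement among three tree methods.

1. Keep the dominant 16S copy type and realign. Genomes can carry divergent copies, so this is prudent, though its benefit is unproven.
2. Infer likelihood, parsimony and Bayesian trees. Any one overstates the evidence, because each pair will disagree on about two-thirds of their splits.
3. Take the strict consensus, which retains clades present in all three. Expect little resolution, but several host-specific clades.
4. Report surviving clades as bivalve-specific when they contain only bivalve sequences from several species and shores. Report collapsed clades as unresolved.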